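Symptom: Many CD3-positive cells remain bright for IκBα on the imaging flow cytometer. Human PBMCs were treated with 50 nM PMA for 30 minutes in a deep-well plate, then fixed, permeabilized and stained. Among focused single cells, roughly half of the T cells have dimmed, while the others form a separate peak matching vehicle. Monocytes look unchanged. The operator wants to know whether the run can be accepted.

Repeat the control with fresh PMA, cells held at 37°C in a water bath, and prompt fixation before accepting the run. PMA alone should lower IκBα in virtually every T and B cell, so a separate unmoved peak suggests a technical fault. Check the B cells too, as a poor shift there supports that diagnosis.

Adding ionomycin is tempting but could hide the fault. Although cytokine assays need it, protein kinase C activates this earlier step without it. Unchanged monocytes are expected, and should be verified with 100 ng/mL ultrapure LPS.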